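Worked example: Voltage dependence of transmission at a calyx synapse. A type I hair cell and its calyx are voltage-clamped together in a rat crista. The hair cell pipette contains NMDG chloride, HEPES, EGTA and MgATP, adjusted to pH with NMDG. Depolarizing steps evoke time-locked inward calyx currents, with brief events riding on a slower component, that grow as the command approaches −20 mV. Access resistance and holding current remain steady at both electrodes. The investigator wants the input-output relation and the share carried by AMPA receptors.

The standard analysis is appropriate. Graded calyx currents can be misleading when the presynaptic pipette is filled with K+, since depolarizing commands can drive that ion onto the calyx after a seal fails. This pipette contains no potassium, so it cannot produce that artifact, and no special screening for it is needed.

Subtract the prestimulus baseline from each calyx sweep and integrate the current over a fixed window covering the step and its decay. Charge is a better measure than peak amplitude when synaptic events overlap. Average the repeats at each command, then plot mean charge against hair cell voltage, corrected for series resistance and the liquid junction potential. Apply the ordinary criteria for recording quality throughout.

Next, repeat the series in an AMPA receptor antagonist such as NBQX. At each voltage with a measurable response, the blocked fraction is 1 − Qdrug/Qcontrol, where Q is mean evoked charge. Allow recovery between steps, and use washout or untreated pairs followed for the same time to distinguish block from rundown. Report the antagonist-sensitive charge as AMPA receptor-mediated transmission.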